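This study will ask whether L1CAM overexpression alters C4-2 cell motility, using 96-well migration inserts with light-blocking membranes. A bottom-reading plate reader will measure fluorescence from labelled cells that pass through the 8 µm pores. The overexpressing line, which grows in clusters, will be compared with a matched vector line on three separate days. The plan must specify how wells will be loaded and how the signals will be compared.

Two protocols will carry equal weight. In transwells, these overexpressers trail controls under dense, long conditions and lead under sparse, short conditions. Reading by fluorescence leaves the crowding above the membrane unchanged, so a lone overnight endpoint could misrepresent motility.

Seeding will be scaled from the 24-well amounts of 2 × 10⁵ and 2 × 10⁴ cells, multiplying each by the 96-well membrane area divided by the 24-well membrane area. Dense wells will be read at 16 hours. Sparse wells will be read at an early time when a pilot shows measurable migration in both lines.

Background-subtracted signals will be converted to cell numbers with a standard curve for each line. Each protocol will have its own vector wells and its own test-to-control ratio, and the ratios will not be pooled.

Discordant ratios will prompt a comparison of both densities at one time. Because attachment can affect early signals, claims about individual movement will require cell tracking. We will report a common direction if the protocols agree, and both estimates as condition-dependent if they do not.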